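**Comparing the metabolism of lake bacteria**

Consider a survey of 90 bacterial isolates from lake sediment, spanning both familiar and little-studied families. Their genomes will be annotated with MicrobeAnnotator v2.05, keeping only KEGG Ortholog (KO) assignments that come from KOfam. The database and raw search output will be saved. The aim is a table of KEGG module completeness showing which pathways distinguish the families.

Before comparing anything, list the KOs that lack a bit score threshold in your KOfam release and search your calls for them. Their profiles were built from very few sequences. KofamScan and anvi'o skip them by default, but MicrobeAnnotator v2.05 accepts their hits without a score filter, many with e-values above 1. Keeping only KOfam calls leaves all of these in place.

Expect them to raise scores in about one module in eight. Counts of near-complete modules barely move and therefore give no warning, yet one bad hit can complete a module that needs a single KO.

If the search finds nothing, nothing needs removing. Otherwise, inspect the e-values, delete those calls and recalculate completeness from each protein's accepted hit with the lowest e-value. Mark changed modules as unresolved, since any true family members are deleted too.

Should you need one of these KOs, score its profile against its own training sequences and restore only hits that reach the lowest score. Anvi'o offers this option. Very few calls return, and their accuracy isn't established.

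Next, recover near misses to profiles that have thresholds. For every unannotated protein, gather hits from the unfiltered output with an e-value of at most 1e-5 and a bit score of at least half the threshold. Assign a KO if they all name the same one, and update the scores. These cutoffs work, although they aren't known to be optimal. Keep the agreement rule, because relaxing it adds far more uncorroborated calls than corroborated ones.

Rescue yields roughly 13% more annotated genes and most often helps little-studied families. The additions have weaker support than standard calls: eggNOG-mapper gives no KO for over half, though it usually agrees in broad function when it makes a prediction. Such agreement does not demonstrate enzyme activity.

Build the table from the revised calls. Report a difference resting on a short module or rescued call only after examining reference alignments, conserved domains and neighboring genes.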